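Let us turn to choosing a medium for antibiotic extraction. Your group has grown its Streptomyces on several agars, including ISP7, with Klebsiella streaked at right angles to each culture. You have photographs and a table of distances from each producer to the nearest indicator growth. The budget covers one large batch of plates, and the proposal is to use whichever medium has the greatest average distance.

That average could eliminate a productive medium. Klebsiella sometimes survives beside the producer while failing farther out, and your table records that as zero. Before ranking anything, compare each complete streak with a producer-free control on the same agar. Measure every affected stretch from start to finish, summing cleared and weakened lengths separately. If controls are missing or patchy, repeat with evenly swabbed inoculum. Evidence beyond ISP7 is lacking, so check each medium yourself. Any medium giving repeatable distant inhibition stays in contention, and extract dilutions can then inform your choice.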